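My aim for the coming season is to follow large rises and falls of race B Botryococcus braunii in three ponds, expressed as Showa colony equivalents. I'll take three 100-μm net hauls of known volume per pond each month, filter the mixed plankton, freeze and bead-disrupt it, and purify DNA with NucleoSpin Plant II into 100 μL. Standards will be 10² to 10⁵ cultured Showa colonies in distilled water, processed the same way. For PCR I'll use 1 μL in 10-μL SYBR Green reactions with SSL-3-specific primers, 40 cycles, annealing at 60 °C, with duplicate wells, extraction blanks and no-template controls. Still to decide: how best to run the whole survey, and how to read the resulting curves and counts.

I'm picturing a colony floating near the surface, buoyed by its hydrocarbons. Wind can move it, and a small one can slip through the mesh, so I'd fix stations, haul depth and time of day. Those losses could blur modest changes but are unlikely to hide a bloom.

Once caught, it sits among other plankton. Its DNA should change little during a few chilled hours, and freezing preserves it until the beads break open the matrix.

That DNA then shares a column and reaction with foreign DNA and humic material, unlike my standards. Could that mislead me? A tenfold error needs about 3.3 cycles of delay. After column purification, with specific primers, I'd expect much less. A tenfold dilution and a Showa spike on the densest samples would confirm that, while melt curves would flag stray products.

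I'd run the survey as planned and expect it to track large rises and falls. I'd fit Cq against log colonies, looking for a slope near −3.3, accept wells matching the standard's melt peak with clean blanks, and divide interpolated colonies by haul volume. Standards and samples share the 1-in-100 aliquot, so it needs no correction. I'd report Showa equivalents per litre in the netted fraction, treat signals below the lowest standard as unquantified, and trust tenfold swings well ahead of twofold ones.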